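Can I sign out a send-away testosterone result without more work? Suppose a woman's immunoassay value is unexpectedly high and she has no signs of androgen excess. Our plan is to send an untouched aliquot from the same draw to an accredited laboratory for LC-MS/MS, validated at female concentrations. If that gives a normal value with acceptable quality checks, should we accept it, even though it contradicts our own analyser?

Yes, accept it. The useful question about any confirmatory test is whether the confirmation procedure could itself introduce the error you are trying to exclude.

That is a real concern when the follow-up consists of adding a heterophile blocker and repeating an immunoassay. Scantibodies tubes produce false increases on the Beckman DxI 800 LH assay in some children's sera with suspect results, and the increases can exceed tenfold. Other hormone immunoassays might share the weakness. A result that rises after blocking therefore has to be held until a differently designed platform confirms it.

You are sending untouched serum for mass spectrometry. No blocker enters the sample, and detection does not use antibodies. Testosterone is separated chromatographically and measured by characteristic ion transitions against an internal standard. You already have an independent measurement in your plan, and a blocking-tube comparison would tell you nothing about its validity.

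Follow your normal send-away procedure:

1. Verify the patient identifiers and collection time, so that both results refer to the same draw.
2. Check that storage and transport met the receiving laboratory's requirements and that its report carries no unresolved flags.
3. Confirm the units and interpret the value against that laboratory's reference interval for a woman of her age.
4. Issue the mass spectrometry result with the method named. Amend or annotate the immunoassay result if it has already been released.
5. Tell the clinician that the elevation was not confirmed, and note in her record that mass spectrometry is preferable for future testosterone requests.

The disagreement alone will not tell you whether the original problem was an interfering antibody, a cross-reacting steroid or something else, so describe it simply as a discrepant immunoassay result. You can pursue that with the manufacturer without delaying her report. Sign out the LC-MS/MS value as her testosterone concentration.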